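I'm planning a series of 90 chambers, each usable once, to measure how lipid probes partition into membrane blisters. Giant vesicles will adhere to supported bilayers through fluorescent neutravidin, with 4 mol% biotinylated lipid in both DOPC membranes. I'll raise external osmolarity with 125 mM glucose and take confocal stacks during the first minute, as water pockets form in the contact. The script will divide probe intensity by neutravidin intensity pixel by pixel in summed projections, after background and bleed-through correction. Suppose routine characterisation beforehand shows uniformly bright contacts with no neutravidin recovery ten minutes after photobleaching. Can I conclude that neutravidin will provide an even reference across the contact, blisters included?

I need neutravidin per unit membrane to stay constant if the ratio is to report probe enrichment. Background and bleed-through are corrected, and summing the stack should retain signal from membrane that lifts out of the contact plane. My concern is whether the characterised contact represents the one I will measure after adding glucose.

Uniform brightness tells me that neutravidin starts evenly distributed. No recovery in ten minutes tells me that it barely diffuses or exchanges at rest, which makes diffusive redistribution within one minute unlikely. But neither observation tests its response to force. The anchors sit in fluid DOPC, and at 4 mol% biotin the immobility plausibly comes from crowded bridges, which pressure could still displace or break.

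A blister separates the membranes by far more than the few nanometres that neutravidin spans. Wherever one opens, bridges must therefore be pushed aside or lose their hold on one membrane, by unbinding or lipid extraction. If they are pushed aside, the blister goes dim and its surroundings may brighten. If they fail in place, the protein could remain fairly even, but I have no evidence that this route dominates. Thus the osmotic shock acts on my reference precisely where I want to use it. Halving neutravidin there would give an apparent twofold enrichment of a completely indifferent probe. Even protein left in place on the supported bilayer would not track the extra membrane area in a sloping blister wall.

I cannot conclude that the reference will be even, and the risk of manufacturing enrichment is too serious to commit 90 single-use chambers. I will normalise to a spectrally distinct, uniformly mixing lipid dye instead, first using two or three chambers under the actual glucose shock to check that its intensity follows membrane geometry through blister formation.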